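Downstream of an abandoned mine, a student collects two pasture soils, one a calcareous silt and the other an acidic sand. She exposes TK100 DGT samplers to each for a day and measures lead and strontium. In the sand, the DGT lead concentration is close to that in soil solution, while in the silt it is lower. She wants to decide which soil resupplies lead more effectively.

1. Most people would pick the sand for its higher DGT-to-solution ratio. Why is that unsafe?

TK100 releases protons and can apparently mobilize sorbed Pb. Ratios may be inflated roughly three to ten times, most in weakly buffered soil.

2. What should she do instead?

She should deploy Chelex under identical conditions in both soils, since carbonate does not assure protection, and compare them using its R = cDGT/csolution.

3. What are her original samplers good for?

They provide Sr measurements, isotope ratios and an upper bound on Pb resupply.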